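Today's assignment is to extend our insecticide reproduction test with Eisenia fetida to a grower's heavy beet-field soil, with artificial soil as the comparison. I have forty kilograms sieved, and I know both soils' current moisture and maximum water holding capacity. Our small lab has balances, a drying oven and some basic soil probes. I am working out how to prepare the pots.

I can't simply copy 40–60% of capacity from the artificial soil recipe. Small pores cling to water, and heavy soil at 60% could be near −1,600 hPa, which may halt breeding without any insecticide. The two soils need equal suction.

Without equipment for retention curves, I'll use a tensiometer. Artificial soil at 55% supplies my target, which should be about −40 hPa (pF 1.6). I'll pack trial pots of beet soil at 75%, let them equilibrate, and adjust until the readings agree. Oven-drying a sample then gives the target gravimetric content. Anything around 65–80% of capacity would be unsurprising, and I'll record it.

Each pot needs dry mass × (target − current gravimetric content) in water, including the dose. I'll mix the insecticide into nearly dry soil and add the rest pot by pot to avoid compacting it. Wormless pots get checked after two days, and water content stays within 10% of target.

Support for this setting is thin, so I'll compare control reproduction before trusting it.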